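An effect that peaks early can be erased while an experiment runs on, so a late sample understates it.

Some bacteria make a brown pigment from homogentisate. This precursor peaks as colour first appears, then nearly vanishes, probably through oxidation. Analysing a fully darkened culture can therefore point to the wrong pigment pathway.

Dog stem cells forming blood in culture yield progenitors around days six to seven. These can be gone by day nine, for unknown reasons, although floating cells keep accumulating. In both cases, the most impressive culture is past its useful moment.

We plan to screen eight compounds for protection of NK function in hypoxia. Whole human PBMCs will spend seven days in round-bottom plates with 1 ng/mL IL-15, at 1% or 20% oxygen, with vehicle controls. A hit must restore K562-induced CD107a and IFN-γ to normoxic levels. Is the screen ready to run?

It is scored only once, late, and so risks arriving after the difference has faded.

| Part | Pigment | Blood | Screen |
|---|---|---|---|
| Passing signal | Precursor | Progenitors | Suppressed responses |
| Tempting delay | Darker broth | More cells | Longer hypoxia |
| Error | Wrong pathway | Missed harvest | Inert compounds seem protective |

Unlike those cases, this one involves a moving control. Normoxic NK cells divide, which probably explains their declining IFN-γ.

Change the schedule first. In whole PBMCs, hypoxia lowers both markers on day 3, but by day 7 degranulation has equalised and IFN-γ favours hypoxia. Challenge on day 3 for five hours at the assigned oxygen level, and require a deficit in vehicle wells before calling hits. Then test those hits for target killing on day 7, when that deficit remains.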